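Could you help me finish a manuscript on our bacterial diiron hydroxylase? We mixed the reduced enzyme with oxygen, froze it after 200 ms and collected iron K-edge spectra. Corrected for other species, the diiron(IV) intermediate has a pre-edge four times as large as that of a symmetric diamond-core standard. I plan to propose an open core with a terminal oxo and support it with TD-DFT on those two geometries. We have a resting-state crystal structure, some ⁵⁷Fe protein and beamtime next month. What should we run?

Your only closed core, both as a standard and in the planned calculations, is a symmetric one. That omits the real rival. Short, covalent, uneven bridge bonds mix 4p character into the 3d orbitals just as a terminal oxo does, and can raise a closed core's calculated area about fourfold. For now, write that at least one iron is strongly distorted from centrosymmetry. Then proceed as follows.

1. From the crystal structure, prepare QM/MM models of symmetric closed, distorted closed and open cores. Try several terminal protonation states and hydrogen-bond patterns, since both alter intensity.

2. Devote the beamtime to EXAFS. An Fe–Fe separation around 2.8–3.0 Å points to a closed core, whereas 3.2 Å or longer points to an open one. This step and the next carry the assignment, and no computed area can stand in for them.

3. Trap the labeled protein for Mössbauer spectroscopy. Simulate each model using its two calculated isomer shifts, trusting them to about 0.1 mm/s. Take the quadrupole splitting from experiment, because computed splittings are less dependable. A closed core distorted enough to explain your peak should have shifts many tenths of a mm/s apart, so a single sharp doublet weighs against it. Two doublets could arise from either topology.

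4. Run TD-DFT on all the models. With oscillator strengths f and transition energies E, compare the area, kΣf, the weighted energy, Σ(fE)/Σf, and the band shape with your spectrum. Obtain k and the energy shift from known complexes handled identically, and allow at least 10% error in area.

Propose a structure only if it satisfies everything at once. A long distance and similar irons would make your open core convincing. The fourfold effect rests on little computational evidence, and how often such cores occur is unknown, so use your own models to check these ranges.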